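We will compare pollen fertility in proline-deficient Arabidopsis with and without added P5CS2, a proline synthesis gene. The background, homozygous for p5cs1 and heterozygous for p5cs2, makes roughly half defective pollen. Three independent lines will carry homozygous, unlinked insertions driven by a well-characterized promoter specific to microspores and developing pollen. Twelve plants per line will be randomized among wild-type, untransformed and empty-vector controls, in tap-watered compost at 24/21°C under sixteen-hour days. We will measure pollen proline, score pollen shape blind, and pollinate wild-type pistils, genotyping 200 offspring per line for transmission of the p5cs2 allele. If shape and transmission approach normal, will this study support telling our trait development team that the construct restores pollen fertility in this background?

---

Every pollen grain in this background carries p5cs1, and half also carry p5cs2, which accounts for the defective half. A homozygous insertion puts the construct into every grain. Full rescue should therefore move abnormal pollen from about 50% toward the wild-type level, and paternal transmission of p5cs2 from near zero toward 50%.

With 200 offspring per line, I would expect about 100 carriers under full rescue, with a standard deviation of seven, or 3.5 percentage points. If rescued grains were only half as successful as their neighbors, transmission would be one third, or about 67 carriers. That is more than four standard deviations lower, so the numbers can separate failure, substantial partial rescue and near-normal function.

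Normal-looking pollen might still be unable to fertilize, but the cross tests this directly by making double-mutant grains compete with siblings carrying native P5CS2. Could offspring survival distort the count? Embryos homozygous for p5cs2 normally die, but wild-type pistils supply working copies of both genes, so carriers should survive. The mutant allele is also distinguishable from the added gene, and scoring it tells me which class of grain succeeded.

Next I wonder whether something besides the construct could produce the improvement. A lucky insertion site is very unlikely to recur in three independent lines, and the empty vector covers effects of transformation. Heat, drought or salt can alter proline levels and fertility, but watered compost at 24/21°C is mild, and the randomized controls share those conditions. Small environmental differences could not plausibly shift transmission by nearly fifty points in the construct lines alone. Slight promoter activity in surrounding anther tissue would matter for a claim about where the proline is made, but would leave the fertility claim intact.

If shape and transmission approach normal while the mutant controls remain defective, I would be confident telling the trait development team that the construct restores pollen fertility in this background. The study can proceed as designed.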